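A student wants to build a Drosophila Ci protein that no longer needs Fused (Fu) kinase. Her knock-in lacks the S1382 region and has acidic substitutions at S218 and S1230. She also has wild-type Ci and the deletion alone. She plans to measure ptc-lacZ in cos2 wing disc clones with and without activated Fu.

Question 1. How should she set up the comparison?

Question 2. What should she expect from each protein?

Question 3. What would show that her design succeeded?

Answer 1. She should test Fu both with and without Cos2, and base her predictions on the sites each protein has lost. Each allele should be the sole Ci source at matched dose, in smo or smo cos2 clones. She should divide clone intensity by same-experiment wild-type border intensity, subtract the value without Fu from the value with Fu, and test two-sided.

Answer 2. Without Cos2, wild-type activity should roughly double, confirming that Fu works. The plain deletion should fall or stay level, even if it is hyperactive and strongly stimulated with Cos2 present. The acidic version should change little. Cos2 probably helps Fu activate Ci through an incomplete set of sites. These expectations rest on few variants, so she should check the deletion against an S1382 point mutant.

Answer 3. A flat response in cos2 clones would not suffice, because losing sites can produce that too. She needs high activity that persists at the anterior-posterior border without Fu kinase activity. Full-length Ci staining checks abundance, and anterior Engrailed helps reveal differences hidden by reporter saturation.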